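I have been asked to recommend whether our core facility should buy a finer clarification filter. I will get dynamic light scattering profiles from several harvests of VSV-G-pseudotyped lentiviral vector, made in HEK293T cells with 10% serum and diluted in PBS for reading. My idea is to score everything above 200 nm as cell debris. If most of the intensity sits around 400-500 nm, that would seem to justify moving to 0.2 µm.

The PBS dilution matters here, because it leaves little serum protein, and this vector stays clustered at 400-500 nm. My debris score would count product, and filtering those dilutions would cost about half the p24 capsid protein.

I'll compare tenfold dilutions in calcium-free PBS with and without 10% fetal bovine serum, which disperses clusters. I'll read both unfiltered, then after 0.2 µm filtration, with matching blanks and fixed settings. If serum removes the peak and signal above the blank survives filtration, I'll score it as vector and advise against the purchase.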